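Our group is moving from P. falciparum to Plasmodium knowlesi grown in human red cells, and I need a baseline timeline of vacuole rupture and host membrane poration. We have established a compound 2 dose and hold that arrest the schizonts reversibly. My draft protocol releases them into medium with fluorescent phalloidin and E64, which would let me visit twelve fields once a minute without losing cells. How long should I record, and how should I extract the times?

Build the timeline without E64, even though you will cover fewer fields. In P. falciparum, the drug allows vacuole rupture and poration but can roughly double the time they take after washout and spread them out. If P. knowlesi responds similarly, your baseline would include a drug delay that you might mistake for a species difference. Results are mixed even among falciparum laboratories, so the plan includes a direct check.

1. Arrest mature schizonts using your validated conditions, with an identical hold in every run.
2. Release the main sample into 37°C medium containing phalloidin and no E64. Measure all times from this wash.
3. Start imaging at a fixed, early time, within about 4.5 minutes. Shorten the setup if many cells have already gone.
4. Film a pilot for about half an hour, and longer if ruptures continue. Choose your routine window from this distribution, since falciparum timings may not transfer.
5. Stay on one or a few fields. Poration may precede bursting by only seconds, so one frame a minute would usually miss it. When phalloidin entry cannot be resolved, report that poration occurred no later than host rupture.
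6. Call vacuole rupture at the DIC frame where contrast suddenly falls and the merozoites become clearer and more mobile.
7. Retain cells that burst before imaging, marking them as at or before the first frame. Report the median and spread for each event, plus the proportion that never ruptures.
8. Put a second sample into E64 as its own arm. It will show whether poration occurs when cysteine proteases are inhibited. Compare vacuole rupture times between arms over independent preparations to learn whether the delay applies to your parasites.
9. Verify any unusual egress morphology in cultures never treated with a PKG inhibitor.

Publish the E64-free values as the baseline. Dividing E64 times by two would not recover them, because that figure is only a rough guide from another species.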